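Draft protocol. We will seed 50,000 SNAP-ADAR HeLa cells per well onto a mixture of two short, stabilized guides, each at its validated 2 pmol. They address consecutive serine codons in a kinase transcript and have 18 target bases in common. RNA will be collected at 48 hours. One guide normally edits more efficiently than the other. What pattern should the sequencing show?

Comments. A stronger and a weaker reagent are being sent to one spot. The stronger can monopolize it by staying put, but if both come and go, leaving permanent changes, each keeps getting opportunities.

These guides probably come and go. Expecting the better one to silence its neighbour would exaggerate the rivalry and encourage an unnecessary redesign. Each site should roughly retain its usual yield, although few data support this expectation. Overlap need not cause competition, so retain the co-transfection:

1. Deliver both guides in one mix, at the stated doses.
2. Add controls pairing each with 2 pmol of a distant guide that recruits the enzyme.
3. Sequester leftover guides with complementary DNA before reverse transcription, then calculate G/(A+G) at each site.
4. Stagger or redesign only if a loss is peculiar to the overlapping pair.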